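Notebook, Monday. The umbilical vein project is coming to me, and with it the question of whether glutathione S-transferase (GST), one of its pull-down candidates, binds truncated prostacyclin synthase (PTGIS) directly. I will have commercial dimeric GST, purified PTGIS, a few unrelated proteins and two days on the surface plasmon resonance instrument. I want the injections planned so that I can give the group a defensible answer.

Most people would immobilize GST, inject PTGIS and reverse the arrangement if nothing happened. For this pair, intact protein gives a blank both ways. Chip-bound commercial GST does bind PTGIS after a brief pH pulse, which halves the immobilized signal, so I need to build the run around that pulse.

First I'll amine-couple GST and an unrelated dimer on neighboring channels and note their levels. I'll try gentle activation and sparse loading, because a dimer tied down through both chains cannot lose one.

Next comes the untreated comparison, with PTGIS at up to 25 µM and an unrelated protein in separate injections. I must switch off acidic regeneration, or I could change the surface before measuring it.

With that blank recorded, I'll pulse both channels and restore running buffer. My starting recipe has not been validated: 10 mM glycine for 30–60 seconds at pH 3, edging toward pH 2 only if required. Both signals must fall to about half. Anything else leaves the question unanswered, and I'll revise the coupling or pulse and repeat.

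Then I'll inject PTGIS at 0.1–1 µM, which is enough to show its binding to pulsed GST, and go higher if my surface needs it. The unrelated protein gets identical concentrations. If it binds comparably, or PTGIS binds the control dimer comparably, I'll call the signal nonspecific. If the level halves and nothing binds, I'll downgrade the hit without excluding it, since an indirect association or an injured subunit would both fit.

Concentration-dependent binding unique to GST and PTGIS earns a provisional yes. The pulse probably uncovers a site between the subunits, although it might instead leave a partly unfolded, sticky chain. I therefore need a monomer that has never been pulsed, such as a mutant whose folding I've checked. If that fails, the mutation could be responsible, and I'll list the hit as unconfirmed. If it binds specifically, I'll tell the group that monomeric GST is a direct partner in vitro.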